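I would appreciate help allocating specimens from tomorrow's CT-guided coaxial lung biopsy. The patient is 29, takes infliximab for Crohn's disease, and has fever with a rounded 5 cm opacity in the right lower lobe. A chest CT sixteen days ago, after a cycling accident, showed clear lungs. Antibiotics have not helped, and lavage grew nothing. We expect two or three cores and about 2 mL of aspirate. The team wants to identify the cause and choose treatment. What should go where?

Most people would send the cores to pathology and the whole aspirate to microbiology, and that is right for this patient.

That allocation falls short when a lesion could well be cancer. Cores sometimes miss tumor, and fixing some aspirate for a cell block then provides another chance to find it. Here, however, the lung was clear on CT sixteen days ago. Going from nothing to 5 cm in that time indicates an infectious or inflammatory process, so the fluid is best spent on finding an organism.

1. Call microbiology today to confirm containers and minimum volumes, and rank the tests in case you obtain less than expected. Tell them about the infliximab and the antibiotics.
2. Obtain the cores first and fix them in 10% formalin. Ask for fungal, acid-fast, and bacterial stains, which can reveal organisms that fail to grow. Histology can also show a noninfectious cause such as organizing pneumonia. Keeping one core fresh for culture is reasonable.
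3. With the gun removed, check the introducer's position against the planning scan. Provided the patient is stable, attach a 10 mL syringe and draw the aspirate before pulling out.
4. Keep all of it sterile and free of fixative. Submit it for mycobacterial and fungal culture, aerobic and anaerobic bacterial culture, and tuberculosis PCR. Tuberculosis is a particular concern with infliximab, and PCR and culture together detect more than either does alone.
5. Observe the patient afterward for pneumothorax and hemoptysis under your usual protocol.

Read the stains, cultures, and PCR together. Even in combination they leave a substantial share of infections unidentified, and prior antibiotics lower the culture yield, so negative results alone should not end treatment. Follow the opacity with imaging until it clears, and reassess if it persists.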